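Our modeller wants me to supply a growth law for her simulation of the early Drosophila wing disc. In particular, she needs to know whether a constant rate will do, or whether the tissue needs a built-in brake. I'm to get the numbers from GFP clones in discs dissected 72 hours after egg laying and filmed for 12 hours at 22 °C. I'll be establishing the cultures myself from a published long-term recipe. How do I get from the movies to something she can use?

The tempting route is to fit a straight line and a saturating curve to log clone size and send her the winner. But a disc that stalls in my medium would favour the brake too, and she'd build my culture conditions into her biology.

So I'll start with the medium. People's experience with young wing discs is that adenosine deaminase (ADA) improves long cultures and methoprene adds nothing noticeable. Mine will have no methoprene and 8.3 ng/ml ADA (Roche 10102105001), from 41.5 µl of freshly made 10 µg/ml solution in 50 ml. I'll note its lot and specific activity.

For sparse cytosolic clones, I'll heat shock at 37 °C for 4 minutes, 12 hours ahead of dissection. I'll mount discs in 1 ml of medium between a coverslip and a porous polycarbonate membrane, using roughly 50 µm spacers, and acquire spinning disc stacks at 1 µm spacing every 10 minutes.

She needs volumes. Cells are beginning to grow taller and narrower at this stage, so areas could give her too low a rate. After segmenting in three dimensions, I'll average three consecutive frames for each hour and plot every value of ln(V₂/V₁)/(t₂ − t₁). About 0.09 per hour, an eight-hour doubling, is my rough guide to good growth.

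Having ADA present doesn't guarantee against a stall, so falling rates mean another experiment before any fitting. I'll run siblings in ADA and vehicle, from one medium batch, on two days, and compare hours 8–12. If ADA is better, I'll fit those discs. If both grow well, either medium will serve. If both stall, I'll examine enzyme activity and dose, dissection injury, mounting, light exposure and base medium.

If the hourly rates hold steady, she gets a constant rate for this window. If they fall, I'll ask her to hold off on the brake until I've finished those checks.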